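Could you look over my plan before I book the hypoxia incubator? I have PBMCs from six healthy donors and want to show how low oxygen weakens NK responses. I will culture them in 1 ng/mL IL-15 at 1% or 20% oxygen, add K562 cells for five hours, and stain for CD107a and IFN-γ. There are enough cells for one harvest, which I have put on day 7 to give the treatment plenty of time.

Move the harvest to day 3, and keep the PBMCs whole, because enriched NK cells show little suppression against K562. By day 7, expect similar CD107a in both arms and higher IFN-γ in hypoxia, probably because the oxygenated controls divide and lose cytokine output. Challenge each culture at its own oxygen level, subtract unstimulated background, and report both arms with each donor's 1%/20% ratio. Evidence for this timing is limited, so check both days when cells allow. Save week-long cultures for proliferation or direct killing, which stays impaired despite normal degranulation.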